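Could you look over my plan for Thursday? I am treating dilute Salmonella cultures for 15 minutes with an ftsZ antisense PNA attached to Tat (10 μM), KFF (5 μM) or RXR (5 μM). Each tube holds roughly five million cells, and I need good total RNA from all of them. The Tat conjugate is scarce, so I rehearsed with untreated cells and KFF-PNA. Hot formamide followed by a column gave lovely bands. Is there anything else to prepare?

Spend some Tat conjugate on a pilot, because your rehearsal cannot vouch for it. Tat-PNA-treated cells can give strongly shifted 23S and 16S bands after hot formamide, and the column does not cure this. Your other conjugates, and even free Tat, can look perfectly normal.

I would move every sample to lysozyme, which avoids the shift.

1. For each carrier, include targeting conjugate, scrambled conjugate, peptide alone and no treatment.
2. Stop with RNAprotect Bacteria for 10 minutes, then spin for 20 minutes at 21,000 × g and 4°C.
3. Give pellets 5 minutes at room temperature in 100 μL TE (pH 8.0) containing 0.5 mg/mL lysozyme, with three brief vortexes.
4. Add 350 μL RLT and 675 μL absolute ethanol, then purify on miRNeasy columns.
5. Compare 80 ng per lane on a 6% polyacrylamide, 7 M urea gel stained with SYBR Gold.

Approve each intact conjugate separately, once its rRNA aligns with the untreated lane. If one fails, divide that culture between lysis methods, keeping the columns constant.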